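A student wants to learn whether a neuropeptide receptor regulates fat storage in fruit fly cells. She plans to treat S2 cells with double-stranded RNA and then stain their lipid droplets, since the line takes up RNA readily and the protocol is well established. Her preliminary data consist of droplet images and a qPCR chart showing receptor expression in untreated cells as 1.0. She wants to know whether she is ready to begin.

The value 1.0 is the control divided by itself, so even a trace of transcript would produce it. Silencing needs something to remove, which calls for a measure of abundance.

Sequencing samples fragments from the RNA pool. If a gene supplies a fraction p of protein-coding fragments, N such reads yield about c = Np counts. Therefore p is approximately c/N, and parts per million equals 1,000,000 × c/N.

At one part per million, twenty million reads should yield about twenty counts. A shallow library could miss these, so trust a zero only when modest genes such as Tbp are well detected. Longer transcripts yield more fragments, so compare genes by order of magnitude.

Unrelated S2 studies were not selected for findings about this receptor, which makes their untreated controls a fair sample. Calculate the value in several. If it stays below roughly one, the receptor is probably unexpressed and she should seek another line.

Because stocks differ, raw qPCR cycles from her own cells settle the matter. She should begin only once expression is clear.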